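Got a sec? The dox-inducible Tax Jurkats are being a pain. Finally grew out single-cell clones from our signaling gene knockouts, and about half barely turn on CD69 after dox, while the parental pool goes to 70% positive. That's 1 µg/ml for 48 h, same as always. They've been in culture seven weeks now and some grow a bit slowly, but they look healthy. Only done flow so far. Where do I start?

Start by checking whether the poor responders still make Tax after dox. My bet is clonal variation or silencing of the Tet system. Your parental pool is already 30% CD69-negative, so some duds are expected even without a knockout, and seven weeks gives silencing time to add more.

Freeze every clone now. Then run them beside the parental pool with no dox, your usual fresh dox, and overnight PMA (20 ng/ml) plus ionomycin (0.5 µg/ml). Stain for viability, CD69 and intracellular Tax together, or use a Tax western if the stain isn't set up. That should separate three possibilities:

1. If Tax is low or absent, the clone probably has a weak or silenced Tax cassette or rtTA. More dox rarely fixes this, so I'd replace those clones. Check Tax mRNA first if every clone for one gene lacks Tax, or if the gene acts in NF-κB signaling, since losing that pathway can destabilize Tax protein in some T-cell systems, though not all. If the mRNA induces normally, keep the clones and test whether restoring the gene restores Tax.
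2. If Tax is normal and PMA/ionomycin induces CD69, you may have a real knockout phenotype. Compare CD69 at matched Tax levels, confirm the knockout, and look for agreement across two guides. Rescue with guide-resistant cDNA is the clincher.
3. If Tax is normal but both stimuli fail, either the clone has a general activation defect or your gene serves both pathways, as NEMO does. Rescue will tell you which.

You can get a clue today by grouping your existing flow data by gene and guide. Failures scattered across targets, especially in nontargeting controls, point to clonal variation. Slightly slow growth is common in Jurkat clones and wouldn't worry me, though if you see Tax without dox, switch to tetracycline-free serum.

If too few clones pass, remake the knockouts in one early-passage, well-inducing subclone and keep at least three clones per gene. For a faster answer, assay bulk Cas9 RNP knockouts about a week after editing, which avoids most clonal effects.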